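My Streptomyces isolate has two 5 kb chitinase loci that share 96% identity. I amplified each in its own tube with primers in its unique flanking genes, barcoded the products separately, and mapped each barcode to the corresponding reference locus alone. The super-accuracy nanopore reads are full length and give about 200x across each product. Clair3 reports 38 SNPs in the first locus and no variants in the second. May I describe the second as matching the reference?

You may. Similar copies with dense variation can conceal SNPs when their reads are mapped together and some settle on the wrong locus, leaving a mixture that the caller passes over. Here, each locus was amplified from its own unique flanks and kept under its own barcode, so the reads were assigned to their copies before alignment began. The usual interpretation of a well-covered region without calls therefore applies. Report 38 SNPs in the first locus and a match to the reference in the second, covering the sequence between the primers.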